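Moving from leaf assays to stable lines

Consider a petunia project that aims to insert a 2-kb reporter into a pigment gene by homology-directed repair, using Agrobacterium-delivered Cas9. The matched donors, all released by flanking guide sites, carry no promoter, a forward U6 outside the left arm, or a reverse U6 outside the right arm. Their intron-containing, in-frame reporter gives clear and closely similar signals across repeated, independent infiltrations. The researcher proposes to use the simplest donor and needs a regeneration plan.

Choosing the simplest of several equivalent constructs is ordinary good practice. It becomes premature when a donor promoter has been dismissed after a test at just one end, because U6 can be ineffective reading forward from the left and still help severalfold reading backward from the right. This project's donors already include both arrangements. Neither has been overlooked, and since the benefit is not established for every locus, the researcher can accept the result and proceed.

First, document the choice. For each of at least three independent experiments with the same nuclease and guides, divide the two-day activity of each donor by that of the promoterless one. Record that neither arrangement helped at this locus.

Second, decide whether to raise efficiency by other means, as stable events from a basic donor can be rare. One option is vCas9, which makes staggered cuts. Another is to tether the donor by flanking it with piggyBac terminal repeats and attaching integration-defective piggyBac transposase to the C-terminus of Cas9. Attachment at the N-terminus weakens cutting. Check any combination in leaves, because the individual benefits do not multiply.

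Third, size the regeneration. At a knock-in frequency p, a 95% chance of one or more events requires ln(0.05)/ln(1−p) independent plants. Relative leaf signals do not supply p, so use a cautious assumption. A value of 1% calls for about 300 plants, and 0.5% calls for about 600. Working in batches allows the effort to stop once enough lines are found.

Finally, authenticate each candidate. Amplify and sequence both junctions using genomic primers outside the homology arms, so that randomly integrated donor is not mistaken for a knock-in. Establish that the entire insert is present, and follow its segregation in the next generation.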